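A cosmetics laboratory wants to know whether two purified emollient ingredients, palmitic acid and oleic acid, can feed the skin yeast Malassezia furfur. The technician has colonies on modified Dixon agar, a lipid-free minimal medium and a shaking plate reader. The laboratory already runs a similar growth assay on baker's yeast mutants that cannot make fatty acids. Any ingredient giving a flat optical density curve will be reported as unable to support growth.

**1. What is the natural first attempt, and why does it mislead?**

Most people would copy the baker's yeast assay and dissolve the ingredients in Brij-58. Lipid-starved M. furfur does not grow in that carrier even with 1 mM palmitic or oleic acid, so two good nutrients would be reported as inert. Using less Brij does not help.

**2. How should the technician supply the ingredients?**

She should use Tergitol NP-40, which is not Nonidet P-40. She warms each acid at 10 mM in 10% Tergitol, filters it and dilutes it tenfold into minimal medium. Both acids then support efficient growth, which she follows at 33°C for 72 hours against matching cell-free blanks.

**3. How can she tell that the ingredient caused the growth?**

Lipid carried over from Dixon agar can give weak growth, so she first suspends the cells in water and starves them for three days without lipid or detergent. Wells containing only 1% Tergitol in medium should then stay clear. Because the evidence rests on one M. furfur strain, she should also try both carriers with and without palmitic acid.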